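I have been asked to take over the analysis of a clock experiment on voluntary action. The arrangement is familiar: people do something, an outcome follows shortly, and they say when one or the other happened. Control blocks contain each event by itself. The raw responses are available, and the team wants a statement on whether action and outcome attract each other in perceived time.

Before subtracting anything, I should picture someone whose perception never changes but who names the other event with probability p. With delay d and baseline biases bA and bO, both means move inward by p(d + bO − bA). That person would pass for a binder, so I need the shapes of the distributions.

I'll reference everything to the action and keep the stray-looking responses, which could be either mistakes or intermittent binding. Each person's baselines fix fA = Normal(bA, vA) and fO = Normal(d + bO, vO), where v is variance. That is my null. Next comes (1 − p)fA + p·fO for action judgments, mirrored for outcomes with the same p. My perceptual candidates are causal-inference models with a free prior, which either choose or weight an integrated estimate by the inferred probability of a link.

I'll maximize likelihoods individually and call AIC gaps below about 2.5 ties. Some variants may be inseparable, which I can check by simulating this design. The team will get p, counts of winning models, and results with and without those favoring false reports, though that fit doesn't prove they lack binding.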